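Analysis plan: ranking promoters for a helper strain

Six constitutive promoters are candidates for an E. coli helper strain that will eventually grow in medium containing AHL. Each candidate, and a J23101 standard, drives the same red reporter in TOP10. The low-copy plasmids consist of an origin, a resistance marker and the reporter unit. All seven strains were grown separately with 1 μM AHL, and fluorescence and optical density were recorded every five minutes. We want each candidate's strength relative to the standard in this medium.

We will normalize to the J23101 culture grown in the same AHL medium. That choice becomes misleading when the reference cells also contain LuxR, because LuxR and AHL together can repress J23101 and inflate every ratio. Here, neither the plasmids nor the host carry luxR. AHL alone does not cause this repression, so the matched culture is the right denominator, and no additional reference is needed.

We will subtract the medium blank from optical density OD and background fluorescence from the reporter signal F. For each well, we will identify exponential growth from the straight portion of a plot of log OD against time, and average S = (dF/dt)/OD across that interval.

Each candidate's strength in Relative Promoter Units will be S(candidate)/S(J23101), with both terms measured at 1 μM AHL on the same plate. We will calculate this ratio within each biological replicate and rank the candidates by their means, with confidence intervals. The report will state that the reference received AHL and contained no LuxR.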